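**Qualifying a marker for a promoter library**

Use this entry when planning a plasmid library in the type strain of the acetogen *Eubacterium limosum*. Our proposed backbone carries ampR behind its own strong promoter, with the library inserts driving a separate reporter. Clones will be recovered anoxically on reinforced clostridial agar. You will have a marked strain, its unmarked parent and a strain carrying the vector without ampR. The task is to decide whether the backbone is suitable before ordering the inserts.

1. **Prepare carbenicillin as well as ampicillin.** This choice matters most. Ampicillin plates can show no benefit from ampR in this host, whereas carbenicillin permits selective growth at about 15–25 µg/ml. Ampicillin alone can lead you to reject a working backbone.

2. **Pour each drug at 0, 0.5, 1, 5, 10, 15, 20, 25, 35 and 50 µg/ml.** Keep all the middle doses. Threefold steps can straddle the useful range, and the familiar 50–100 µg/ml overshoots it.

3. **Spot 5 µl of marked culture on one half of each plate and 5 µl of the parent on the other.** Sharing a plate gives both the same exposure. Incubate without oxygen at 37°C, and check that both grow on the drug-free plate.

4. **Read two limits per drug.** Record the lowest concentration that completely stops the parent and the highest at which the marked strain grows. Selection is possible from the first up to the second.

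5. **Retest a dose in that interval with matched, diluted inocula.** Use the marked and empty-vector strains, and require colonies from the marked one only. Library clones must grow from single cells, which a dense spot does not demonstrate.

6. **Plate a fresh transformation beside a no-DNA control.** Check colonies by PCR to establish that they carry the plasmid.

7. **Assess broth separately.** In liquid, ampR may protect against up to about 5 µg/ml ampicillin. Use that for maintenance only if the same dose inhibits the parent in your broth.

8. **Change genes if both drugs fail.** Choose the replacement carefully: tet(M) gives this species tetracycline resistance on agar, while tet(L) and tet(W) behind the same promoter do not.

9. **Repeat the titration after changing strain, marker promoter or medium,** since the range belongs to these conditions. For the present backbone, make 20–25 µg/ml carbenicillin your first choice and order the inserts once steps 5 and 6 pass.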